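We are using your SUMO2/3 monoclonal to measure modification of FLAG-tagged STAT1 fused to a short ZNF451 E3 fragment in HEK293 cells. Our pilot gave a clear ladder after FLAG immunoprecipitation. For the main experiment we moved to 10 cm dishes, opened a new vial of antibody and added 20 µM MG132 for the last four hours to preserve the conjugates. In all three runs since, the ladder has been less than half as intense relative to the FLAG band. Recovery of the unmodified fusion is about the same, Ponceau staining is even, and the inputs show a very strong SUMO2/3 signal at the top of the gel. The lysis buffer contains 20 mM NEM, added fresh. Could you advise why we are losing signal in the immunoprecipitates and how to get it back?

The MG132 is the most likely cause, and I would leave it out. Proteasome inhibition drives SUMO2/3 onto many endogenous proteins, which fits the strong signal at the top of your inputs. This can deplete the free SUMO available to your fusion, whose modification is continually removed and replaced. The ZNF451 fragment may be especially sensitive because it needs two SUMOs, one to transfer and another on the back of the E2. The mechanism is unproven and MG132 may not lower modification in every system, so check your fusion as described below. The NEM already protects your conjugates during lysis.

MG132 may also shift the modified fusion into very large or insoluble species that are lost when you clear the lysate. To recover these, lyse in 1% SDS, heat at 95 °C for five to ten minutes and sonicate. Dilute tenfold into buffer containing 1% Triton X-100 and fresh NEM before the FLAG IP.

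The scale-up is the next possibility. Match the pilot's confluence, and scale DNA, lysis buffer and beads by growth area, roughly sixfold from one well of a six-well plate. Your unchanged recovery of unmodified fusion makes this less likely. The new vial is the least likely cause because it detects the inputs well, although such abundant conjugates could mask some loss of sensitivity.

To distinguish these, split one transfection between two 10 cm dishes and treat for four hours with DMSO or MG132. Run the IPs in duplicate and probe with the old and new vials, if any of the old remains. Also blot the inputs and SDS-solubilised pellets for FLAG and SUMO2/3, using a 4 to 20% gel to retain free SUMO at about 15 to 17 kDa.

If the ladder returns with DMSO, you can proceed without the inhibitor. Less free SUMO after MG132 supports depletion, while high molecular weight FLAG signal in the pellet indicates insolubility. If both IPs are weak with both vials, return to the pilot format and pool samples. If only the new vial performs poorly, please send us its lot number and your blots.

Should your experiment require proteasome inhibition, try 5 to 10 µM for one to two hours, or coexpress SUMO2.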